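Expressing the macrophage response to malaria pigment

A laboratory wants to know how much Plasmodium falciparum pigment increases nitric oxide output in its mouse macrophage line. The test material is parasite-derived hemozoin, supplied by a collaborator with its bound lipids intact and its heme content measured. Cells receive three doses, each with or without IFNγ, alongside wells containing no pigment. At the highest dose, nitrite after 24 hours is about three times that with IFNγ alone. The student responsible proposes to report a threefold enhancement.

Report the threefold enhancement as measured. Convert blank-corrected absorbances to nitrite using the standard curve, then divide the concentration with pigment plus IFNγ by that with IFNγ alone. Do this for each dose within each experiment, and summarize across independent repeats. Show the pigment-only controls, and state the source of the pigment and its dose as heme.

A similar figure would deserve scrutiny if it came from hastily precipitated β-hematin. Poor control of that synthesis favors aggregated nanocrystals, which can raise the IFNγ response of a mouse macrophage line about threefold when an equal mass of parasite-sized synthetic crystals would raise it about twofold. Users of synthetic material must therefore verify crystal size. They also need a natural reference, since lipid-bearing pigment can be more active than an acid-precipitated substitute.

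Here, however, the parasite made the crystals. Their dimensions and their lipids belong to the very material under investigation, and no substitute stands between the measurement and the question. Neither a synthetic comparison nor a size correction is required. The conclusion holds for this pigment, these doses and this cell line.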